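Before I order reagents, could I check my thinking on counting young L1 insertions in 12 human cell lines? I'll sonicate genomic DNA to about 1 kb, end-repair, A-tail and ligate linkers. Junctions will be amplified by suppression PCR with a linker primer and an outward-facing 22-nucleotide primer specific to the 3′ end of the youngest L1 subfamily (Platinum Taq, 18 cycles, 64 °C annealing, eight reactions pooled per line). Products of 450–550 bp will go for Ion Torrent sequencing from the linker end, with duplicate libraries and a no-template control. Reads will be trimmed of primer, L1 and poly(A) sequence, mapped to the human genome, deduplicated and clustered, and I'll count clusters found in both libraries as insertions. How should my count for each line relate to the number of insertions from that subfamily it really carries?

At first glance, each reproducible cluster should be one insertion, with a few missed in unmappable DNA. But what if the primer binds imperfect matches? Older L1 copies are vastly more numerous and differ by only a few bases, and unrelated sites can prime too. Even rare mispriming could rival your true targets. Those sites recur in both libraries, and the no-template control cannot reveal them. Your pipeline trims L1 and poly(A) without requiring either, so false products count equally.

I'd require junction-spanning reads containing L1 sequence beyond the primer plus poly(A), exclude annotated older copies, and validate some new sites by PCR. As designed, your count will probably be a substantial overestimate.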